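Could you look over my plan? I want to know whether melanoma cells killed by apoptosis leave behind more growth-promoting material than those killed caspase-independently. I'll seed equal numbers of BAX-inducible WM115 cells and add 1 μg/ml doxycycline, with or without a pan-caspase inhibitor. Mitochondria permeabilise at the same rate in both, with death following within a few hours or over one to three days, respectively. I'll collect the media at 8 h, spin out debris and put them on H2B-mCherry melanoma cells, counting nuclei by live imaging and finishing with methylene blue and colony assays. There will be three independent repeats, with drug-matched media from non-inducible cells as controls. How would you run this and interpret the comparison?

The first thing I'd ask is how many cells have died by 8 h. Allowing time for BAX expression, the apoptotic culture should be starting to die, while almost all the inhibitor-treated cells will still be intact. Equal mitochondrial permeabilisation doesn't fix that, because you are asking what dead cells leave behind. Apoptotic medium could win simply because it contains material from many more deaths. Your drug-matched controls cover carryover, but they can't correct this.

I'd first follow both cultures with a viability dye and morphology, then harvest each at a comparable dead fraction, perhaps 70–80%. Stagger induction so both media spend the same total time on cells, and give each a matching non-inducible control, since slowly dying cells keep consuming nutrients. Equalise the drugs in the recipient wells, dilute into fresh medium, and compare dose responses per dead donor cell.

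A difference that survives this matching would support an effect of death type. The 8 h comparison alone can't answer your question, so change the harvest before running it.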